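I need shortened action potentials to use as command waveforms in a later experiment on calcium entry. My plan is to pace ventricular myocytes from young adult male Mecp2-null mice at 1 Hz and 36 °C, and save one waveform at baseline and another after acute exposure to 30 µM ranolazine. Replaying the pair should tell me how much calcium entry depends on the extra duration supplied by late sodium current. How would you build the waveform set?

Record the drug waveform in 10 µM eleclazine. In these cells, 30 µM ranolazine inhibits late sodium current yet lengthens the time to 90% repolarization (APD90), despite negligible IKr, its familiar potassium off-target. Your intended short waveform would be the longer one, reversing the calcium comparison.

Eleclazine, which is more selective, shortens APD90 in wild-type cells too, so collect pairs from both genotypes, with time-matched vehicle recordings. Before assigning any difference in calcium entry to late current, confirm that an unrelated selective blocker also shortens APD90. Build the replay set from the baseline and eleclazine traces.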